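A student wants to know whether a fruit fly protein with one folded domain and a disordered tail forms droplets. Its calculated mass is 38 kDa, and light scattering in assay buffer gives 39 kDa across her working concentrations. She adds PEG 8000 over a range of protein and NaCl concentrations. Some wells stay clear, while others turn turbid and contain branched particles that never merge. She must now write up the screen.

A hasty report would count the turbid wells as droplets, although aggregates scatter light too.

**Question 1. Which observation should decide the score?**

The images should decide it. Branched particles that never merge are scored as aggregates. Spheres would be candidates for droplets, with fluidity checked separately by fusion, wetting or photobleaching recovery.

**Question 2. Could the starting material be concealing an ability to condense?**

That is a concern when a protein purifies as stable rings, barrels or filaments, which can tie up flexible regions and clump under crowding. Such proteins are first dissociated with urea and compared with an assembly-defective mutant. Here, however, the measured mass matches one chain. The protein is already a monomer, so there is nothing to take apart, and urea would tend to weaken condensation.

**Question 3. How should she proceed?**

She should accept the direct assay and score it as usual against protein-only and PEG-only controls. She can report soluble protein or aggregates, with no droplets over the range tested. Other conditions or binding partners remain open questions.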